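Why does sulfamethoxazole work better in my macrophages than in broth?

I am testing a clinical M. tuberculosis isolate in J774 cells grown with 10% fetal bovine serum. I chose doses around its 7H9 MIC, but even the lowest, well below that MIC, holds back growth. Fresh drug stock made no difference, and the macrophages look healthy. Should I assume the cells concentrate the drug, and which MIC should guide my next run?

Look for a metH truncation before invoking uptake. Some isolates, like CDC1551, lack working MetH and survive on MetE, a methionine synthase that vitamin B12 represses. Your serum contains B12, which apparently reaches intracellular bacteria, but 7H9 does not. With neither enzyme working, methylfolate cannot be reused and sulfonamides hit much harder.

To find out, repeat the MIC beside a MetH-intact reference in plain 7H9, with B12, and with B12 plus 1 mM L-methionine. Try 1 µM cyanocobalamin away from light, then titrate to a stable MIC. Dilute the drug twofold from 64 down to about 0.03 µg/mL, add roughly 10,000 washed cells per well, and read by MTT after a week at 37°C. Disregard any condition that cannot grow without drug.

A high ratio of plain MIC to B12 MIC in your isolate alone supports this explanation, especially if methionine does not abolish it. In that case, center your next doses on the B12 value.

Few backgrounds have been examined, so verify with both strains, plating treated and untreated macrophages at 0 and 72 hours.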